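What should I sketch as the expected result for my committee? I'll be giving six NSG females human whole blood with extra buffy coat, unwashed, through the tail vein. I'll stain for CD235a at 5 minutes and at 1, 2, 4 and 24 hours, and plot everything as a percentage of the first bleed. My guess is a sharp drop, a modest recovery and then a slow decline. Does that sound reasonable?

Draw a line that starts at 100%, climbs above it over 2–4 hours, and ends near zero at 24 hours.

The drop you have in mind does occur, but it comes before your first bleed. Human cells are already partly sequestered at 5 minutes, so you are defining the trough as 100%. With unwashed, leukocyte-enriched blood, some then seem to reenter the circulation, and your plot shows only that upswing. Leave the peak's height open, because it varies widely and the evidence comes from one laboratory.

To see the hidden loss yourself, run a pilot with closely spaced bleeds from 1 minute. Add about 20 µl of washed fluorescent mouse red cells to each dose and save some of the mixture. Divide the human-to-fluorescent ratio in each bleed by that in the mixture to get the fraction of the dose circulating. Show this next to your raw and normalized curves. If the mouse cells hold steady while the human cells rise, sampling error is an unlikely explanation.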